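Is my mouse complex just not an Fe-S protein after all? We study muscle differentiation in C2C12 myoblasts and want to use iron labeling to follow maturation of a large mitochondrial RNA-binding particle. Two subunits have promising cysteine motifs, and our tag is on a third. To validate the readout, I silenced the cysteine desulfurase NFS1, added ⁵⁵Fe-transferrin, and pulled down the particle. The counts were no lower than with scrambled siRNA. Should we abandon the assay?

Unchanged counts can be the sum of a lost cluster and a growing background. NFS1 is a core assembly factor, and cells short of it import more iron and deposit it in mitochondria. Those deposits probably come down with your resin, so this result cannot exclude a cluster.

Silence the two suspected ligating subunits instead, which should leave iron regulation alone. Transfect on days zero and three, label from day three, induce the bait on day four if it is inducible, and harvest on day six. Include an unrelated mitochondrial protein bearing the same tag.

Compare samples only if their total ⁵⁵Fe per milligram of lysate protein is similar. Then calculate resin counts ÷ input protein. Specific binding starts above the unrelated bait and sinks toward it after silencing. Blot for bait and partners, since the particle may also fall apart.

The evidence for this artifact comes from mitoribosomes, and other labs' findings are mixed. See whether it applies to myoblasts by counting lysate and control resin after NFS1 silencing.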